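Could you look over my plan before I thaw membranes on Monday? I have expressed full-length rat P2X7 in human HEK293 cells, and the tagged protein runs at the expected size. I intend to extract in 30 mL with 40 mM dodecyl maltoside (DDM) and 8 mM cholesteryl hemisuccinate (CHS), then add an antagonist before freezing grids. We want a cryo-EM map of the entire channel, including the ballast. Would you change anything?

A cryo-EM map is an average of many particles, so a domain appears only when it holds a consistent position. In human P2X7, insufficient CHS leaves the cytoplasmic domains faint or absent although the rest reconstructs. That receptor therefore gets about 17 mM CHS with its 40 mM DDM. Yours is the rat protein, even though human cells made it, and 8 mM is enough. Keep your plan.

Resuspend and homogenize your membranes in 50 mM Tris (pH 8.0), 150 mM NaCl and 15% glycerol. Your 30 mL extraction needs 613 mg DDM and 146 mg CHS Tris salt, added as a sonicated stock. Rotate for 90 minutes at 4 °C, then spin cold for an hour at 186,000 × g.

Run your affinity column in Tris-buffered saline containing 5% glycerol, 1 mM DDM and 0.2 mM CHS. Follow with size exclusion in 20 mM HEPES (pH 7.0), 100 mM NaCl and 0.5 mM DDM. Then add the antagonist, freeze, and inspect your first 3D classes as you normally would.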